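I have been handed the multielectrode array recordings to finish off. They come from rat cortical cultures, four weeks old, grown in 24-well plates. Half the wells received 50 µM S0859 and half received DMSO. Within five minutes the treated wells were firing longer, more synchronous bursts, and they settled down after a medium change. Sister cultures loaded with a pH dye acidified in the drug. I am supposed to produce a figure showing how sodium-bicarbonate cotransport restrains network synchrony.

Longer, more synchronous bursts are also what I would expect from gabazine. That matters because 50 µM S0859 can abolish postsynaptic GABA-A responses within minutes while leaving glutamatergic currents working. DMSO and washout cannot separate the two actions, and the cells could acidify while also losing inhibition. The evidence for this block is limited, so I should measure it in our cultures.

The array cannot report conductance, so I need a patch rig. I will record sister cultures in whole-cell mode with tetrodotoxin, defined chloride and strong pH buffering, puffing 30 µM isoguvacine at several voltages before, during and after the same exposure. Fitting I = g(V − E_GABA) gives the blocked fraction, 1 − g_drug/g_baseline, which I will compare with vehicle rundown.

If conductance drops, fresh wells get gabazine titrated to an equal block. Similar bursts would mean disinhibition could explain our recordings.

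A transporter claim needs a knockdown that preserves GABA-A conductance and reproduces the bursting. For now, my legend will say that S0859 increased synchrony and that receptor and transporter inhibition have not been distinguished.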